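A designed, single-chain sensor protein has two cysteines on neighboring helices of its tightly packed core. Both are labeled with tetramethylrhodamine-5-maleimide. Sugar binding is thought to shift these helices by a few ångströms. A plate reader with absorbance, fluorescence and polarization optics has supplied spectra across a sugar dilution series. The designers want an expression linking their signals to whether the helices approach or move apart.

The dyes have almost no linker, so the packed core dictates their orientation. Write the stacked fraction, which absorbs near 520 nm, as

S = P(within reach) × P(aligned, given within reach).

Opening lowers the first factor but may raise the second. S can therefore grow with separation, making it only an empirical state marker. This explanation is unproven, so calibrate against known states.

Energy transfer between identical dyes requires no stacking. Its rate is (R0/R)^6/τ, where R is separation, τ is lifetime and R0 is about 44 Å. Transfer depolarizes emission, so separation raises the anisotropy,

r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥),

with G calibrated against a standard.

At labeling fraction p, the share of labeled molecules carrying two dyes is p/(2 − p). Titrate one preparation near p = 0.05 and another labeled as fully as possible. If the first stays flat while the second rises toward it, infer separation.

Finally, quenching also raises r, so confirm on a lifetime instrument that τ is constant across preparations and sugar concentrations. Actual distances would require modeling dimers and mixed labeling.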